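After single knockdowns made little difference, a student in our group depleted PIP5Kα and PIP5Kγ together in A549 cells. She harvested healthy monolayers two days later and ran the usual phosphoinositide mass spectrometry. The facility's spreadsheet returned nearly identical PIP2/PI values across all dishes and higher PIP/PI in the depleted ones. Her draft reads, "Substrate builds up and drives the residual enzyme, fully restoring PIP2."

Both halves of that sentence could come from a fall in PI, which the combined depletion can cause in healthy-looking cells. Each ratio is divided by whatever fraction of PI remains. Losing a sixth of both PI and PIP2 would give apparently perfect restoration, along with a false 20% buildup of PIP. Close agreement among dishes offers no protection.

This effect is not established across cell lines, so she should request the peak areas and calculate PI relative to its internal standard alone. She should compare matched seedings within experiments, using counts or protein to assess cell input. Her ratios stand only if the confidence interval excludes a PI change large enough to undermine them.

If it does not, she needs an independent normalizer, and even total protein may scatter too much. Resolving a fractional loss d takes around 16 × (CV/d)² dishes per group, with CV the coefficient of variation among controls. If that is out of reach, the draft should say that the effect is undetermined. Her next experiment should be a 30-minute pan-PIP5K inhibitor titration, with PI rechecked and a second compound for confirmation.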